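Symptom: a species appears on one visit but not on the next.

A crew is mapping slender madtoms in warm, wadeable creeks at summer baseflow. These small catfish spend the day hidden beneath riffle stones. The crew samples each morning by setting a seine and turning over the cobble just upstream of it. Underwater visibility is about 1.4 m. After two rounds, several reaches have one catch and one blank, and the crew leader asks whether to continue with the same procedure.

Check: Consider whether the gear suits the fish. Seining is often the weaker choice for minnows and bass that swim in plain view. For them, snorkeling can give two to three times as many detections, and it keeps an edge at visibility close to 1 m.

Diagnosis: The water here is clear enough for a mask, but the target is under stones during survey hours. An observer drifting past has no exposed fish to see, while disturbing the cobble flushes them into the net. Capture is appropriate, and occasional blanks at occupied reaches are normal.

Action: Continue kick-seining. Keep effort consistent, spread the sets over the riffles in each reach, and record clarity, depth, velocity and temperature. Treat a reach with any confirmed catch as occupied. Use the repeat visits in an occupancy model to estimate per-visit detection p, then calculate (1 − p)^k, the chance that k independent visits all miss a resident population. If that figure or its upper uncertainty limit is too high for the map's purpose, schedule another round.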